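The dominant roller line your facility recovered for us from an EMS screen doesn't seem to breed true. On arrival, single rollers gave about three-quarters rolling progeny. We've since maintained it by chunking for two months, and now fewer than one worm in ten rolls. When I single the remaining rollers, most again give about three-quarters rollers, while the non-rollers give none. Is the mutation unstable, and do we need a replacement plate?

The mutation looks stable, and you shouldn't need a replacement. Three-quarters rolling progeny is exactly what a heterozygous dominant roller gives on selfing, and the non-rollers breed true because they are wild type at that locus. Getting the same ratio after two months shows that the allele is behaving as it did on arrival.

What has changed is its frequency on your plates. Selfing halves the proportion of heterozygotes each generation, and wild-type worms generally outbreed rollers and spread further across the agar. Chunking therefore lets them take over.

To fix this, try for a homozygous line. You say that most of your singled rollers give three-quarters, so look at the exceptions first, as any plate with only rollers may already be what you need. Otherwise, single about 20 rolling L4s from a plate giving three-quarters. If homozygotes are healthy and roll, about one in three should give entirely rolling broods. Include the slow, small or strongly twisted animals, because choosing the healthiest can favour heterozygotes. Score the progeny as L4s or adults, since young larvae may not roll, and confirm for another generation. A homozygous line can be chunked safely.

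If none breeds true, the homozygotes are probably sterile, very sick or inviable. About a third of your singled rollers leaving few or no progeny would suggest the first two, while dead eggs or arrested larvae and a ratio nearer two-thirds would suggest lethality. In that case, maintain the line by picking five or so rollers to a fresh plate each generation, or use a balancer once you know the map position.

Either way, freeze several vials from freshly starved, roller-rich plates with plenty of L1s, and test-thaw one. You would only need another plate from us if you could no longer find a fertile roller.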